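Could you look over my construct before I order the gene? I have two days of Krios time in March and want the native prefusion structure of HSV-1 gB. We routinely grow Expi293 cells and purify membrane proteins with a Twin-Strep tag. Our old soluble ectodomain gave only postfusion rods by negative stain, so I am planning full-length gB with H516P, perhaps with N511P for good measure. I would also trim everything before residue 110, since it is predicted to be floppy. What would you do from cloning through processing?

Leave out both prolines, and keep the N terminus. Either proline would give you an open, primed trimer. Breaking the central helix does discourage the postfusion form, but the closed form needs that helix straight too, so the protein settles in the intermediate that kinks near 511. Your ectodomain's collapse does not mean that intact gB will behave likewise.

First, order wild-type residues 31–904, preceded by a signal peptide and your Twin-Strep tag. Your proposed trim would delete the tethering helix at roughly 90–105, which ties adjacent protomers together, and without that contact you should expect postfusion protein. The membrane-proximal region must also stay, since it holds the fusion loops.

Second, express it in your Expi293 cells, extract in DDM/CHS at pH 8, purify by the tag, and freeze grids. Plan on something like 80% closed particles, with the rest divided between primed and postfusion.

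Third, after separating the rods, classify the remaining particles again in 3D and count every state. Refine those with a sealed top and a tight bundle of straight helices. Keep them apart from those with a cracked top, bent helix tips, and faint tether density.

Fourth, if you need every trimer closed, order S392C/A527C as a second gene, again without prolines. Those positions are neighbors in closed gB and separate on priming, so the bond stops domain II from sliding. Don't swap in Q532C, which sits farther down, where the loop is heading as it opens. Use wild type to model the 392 loop, because the bond deforms it.

Finally, compare any mutant's structure with wild type, ideally including a virion-derived map. Antibody binding won't settle the matter, since closed and primed gB can share epitopes.

The evidence for these proportions is slim and comes from detergent samples. Screen a grid before March, and look for aggregates that could hide postfusion protein from your counts.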